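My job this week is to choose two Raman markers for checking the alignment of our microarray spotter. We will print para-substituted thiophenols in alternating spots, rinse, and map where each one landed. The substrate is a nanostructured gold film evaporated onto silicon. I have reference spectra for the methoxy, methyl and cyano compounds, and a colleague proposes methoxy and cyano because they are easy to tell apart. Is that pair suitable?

Methoxy makes me pause, because it is a poor choice for coating citrate-stabilized gold colloid. There, thiols displace the citrate whose charge keeps the particles apart, and electron-donating substituents can leave too little charge to prevent aggregation. For a colloid, I would shortlist reporters with strongly positive Hammett σp before looking at spectra, and methoxy, at −0.27, would drop out.

Our gold, however, is a film fixed to silicon. Nothing is suspended, so nothing can clump or settle when the surface charge changes. Ranking by σp would discard a usable marker for no benefit.

I will therefore choose by spectrum in the ordinary way. Cyano has a band near 2225 cm⁻¹, where methoxy has none. I will print each compound alone, rinse, and record its spectrum on this film with the settings intended for the map. If both are well above background, I will fit each pixel of the alternating array to those two references and compare the spot centres with their programmed positions. My colleague's pair can go ahead.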